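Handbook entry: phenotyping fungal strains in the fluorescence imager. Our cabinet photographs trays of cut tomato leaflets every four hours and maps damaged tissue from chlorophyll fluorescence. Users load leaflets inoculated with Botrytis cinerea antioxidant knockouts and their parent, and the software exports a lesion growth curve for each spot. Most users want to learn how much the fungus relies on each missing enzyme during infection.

1. Book space for potted bean, Nicotiana benthamiana and Arabidopsis alongside the trays. Detached tomato can largely conceal defects in peroxide and superoxide removal, and better imaging cannot recover a difference that the leaf never produces.

2. Inoculate every host with all strains together, using ungerminated conidia, because germlings tolerate oxidants better. Complete three runs of five plants per host, with at least three spots per strain on each plant.

3. Export areas at 48–60 hours, subtract the droplet footprint and divide by the parent's mean for that host and run. Count failed spots too, since a defect may prevent lesions from starting.

4. Model strain, host and strain × host, allowing for run and plant. A supported interaction means that each host needs its own estimate.

5. Image normal and RBOHD activation-impaired Arabidopsis, then divide the mutant/parent ratio on impaired plants by that on normal plants. A confidence interval above one implicates host oxidants, beyond any benefit to the parent.

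6. Include attached tomato before blaming the species, because the evidence is thin and confounds species with detachment.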